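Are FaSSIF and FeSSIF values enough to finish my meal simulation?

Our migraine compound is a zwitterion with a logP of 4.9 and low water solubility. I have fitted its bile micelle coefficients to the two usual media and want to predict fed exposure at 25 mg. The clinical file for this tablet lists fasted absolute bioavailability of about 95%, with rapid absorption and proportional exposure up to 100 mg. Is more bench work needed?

No, you can proceed. Extra work pays off when a greasy zwitterion's fasted absorption is limited by solubility. Media without oleic acid may then overstate fasted uptake and conceal a food effect, so you would fit supplemented media separately.

Your 95% fasted bioavailability shows that absorption is already essentially complete, leaving no hidden shortfall for food to recover. Keep your coefficients, verify that the model reproduces the fasted clinical profile, and switch to fed physiology at 25 mg. A meal may still delay the peak.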